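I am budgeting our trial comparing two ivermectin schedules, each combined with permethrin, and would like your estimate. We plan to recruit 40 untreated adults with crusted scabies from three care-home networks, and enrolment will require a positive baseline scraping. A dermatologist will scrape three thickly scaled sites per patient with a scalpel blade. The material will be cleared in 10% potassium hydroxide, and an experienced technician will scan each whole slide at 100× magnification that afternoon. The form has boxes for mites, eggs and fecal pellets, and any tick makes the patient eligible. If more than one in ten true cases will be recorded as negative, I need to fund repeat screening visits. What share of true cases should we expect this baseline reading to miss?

Scrapings have a reputation for missing scabies, but that comes from ordinary disease, where we are hunting for perhaps ten or fifteen mites on a whole body. In crusted scabies there are thousands to millions, concentrated in the very scale we are sampling, and our patients are untreated. We could hit a poor patch, but three dermatologist-chosen sites are unlikely all to be empty.

Next we should ask whether what comes off the blade stays recognisable. Potassium hydroxide can dissolve fecal pellets, so we may see that box ticked less often than it should be. That would matter if pellets were the only evidence, but chitinous mites and eggshells withstand a few hours of clearing, and either one qualifies the patient. The mites will die, but we are not scoring movement, and reading the same afternoon leaves little time for the preparation to deteriorate.

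Thick crust could clear incompletely and hide some mites. For us to lose the patient, though, it would have to hide every mite and egg, including those in thin fragments and at the edges. Adult females are roughly 0.3 to 0.4 mm long and conspicuous at 100×, and with an experienced technician scanning each whole slide, we have little reason to fear that they will all be overlooked.

We might also worry that requiring a positive scraping conceals the misses. It does mean our 40 enrolled patients cannot tell us the miss rate, but it does not make the test less sensitive. Some residents screened will prove to have psoriasis or eczema, and their negative results are correct, however much they lengthen recruitment.

We should therefore expect to miss about 2 to 3% of true cases, and probably no more than 5%. That is a judgement from mite burden rather than a measured rate, but we can be quite confident it is below one in ten. Let's keep the baseline reading as planned and not fund repeat screening visits.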